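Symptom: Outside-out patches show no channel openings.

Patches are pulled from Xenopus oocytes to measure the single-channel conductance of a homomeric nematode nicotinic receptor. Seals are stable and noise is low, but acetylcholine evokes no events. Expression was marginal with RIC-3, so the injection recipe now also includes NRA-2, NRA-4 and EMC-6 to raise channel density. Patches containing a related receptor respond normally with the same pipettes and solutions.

Possible cause: The enriched recipe may be yielding few functional channels. Accessory proteins that raise expression separately can cancel that gain when coinjected, so any of the three could still be useful. Pulling more patches will not correct this.

Remedy: Rebuild the recipe using whole-oocyte voltage clamp, since a patch samples too little membrane to rank weak expression.

1. Prepare receptor plus RIC-3, and three variants containing one extra protein apiece. NRA-2 and NRA-4 go in different tubes. Inject 50 nL containing 12.5 ng of each cRNA.
2. Apply 100 µM acetylcholine to 12 to 15 cells per recipe on matching days, including day three.
3. Verify the top recipe with a different donor frog, as currents are noisy and no ranking is well established.
4. Restore another helper only if it lifts current above that of the top single addition. Balance total RNA with unrelated cRNA to check for simple overload.

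Resume patching with the strongest recipe. If whole-cell currents reach only tens of nanoamperes, expect many patches to remain empty.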